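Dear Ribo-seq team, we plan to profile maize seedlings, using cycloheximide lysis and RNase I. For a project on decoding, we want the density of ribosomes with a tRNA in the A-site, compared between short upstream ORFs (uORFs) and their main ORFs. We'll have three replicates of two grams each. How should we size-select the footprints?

Any gel window leaves something out, and that skews a comparison if wanted material is lost unevenly. With uORFs, the concern is that the customary 27–36 nt window drops footprints of 21–25 nt. Those can be enriched near start codons, so total occupancy on a short uORF is probably understated. Evidence differs between labs, and a project on total occupancy should collect 20–38 nt to check.

However, the short footprints are attributed to ribosomes with a vacant A-site, and you are asking only about those with an occupied one. Your population protects roughly 28–36 nt, on uORFs and main ORFs alike, so the customary window suits it.

Excise 27–36 nt, calculate per-codon densities as usual, and describe them as densities of A-site-occupied ribosomes, inferred from footprint length.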